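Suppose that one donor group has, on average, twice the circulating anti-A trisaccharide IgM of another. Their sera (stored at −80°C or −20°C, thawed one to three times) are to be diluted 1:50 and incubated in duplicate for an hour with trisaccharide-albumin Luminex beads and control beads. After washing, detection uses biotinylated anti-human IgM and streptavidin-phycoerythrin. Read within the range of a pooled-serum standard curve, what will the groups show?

Let's start with what could differ between these sera besides their anti-A IgM. The obvious candidate is handling. IgM is a large pentamer, and freezing can aggregate it or reduce its binding. The pooled standard won't cancel that, because it has its own storage history. To erase a twofold difference, though, the higher group would have to lose half its activity while the other lost none. Antibodies in whole serum are well protected by the surrounding protein, and after one to three thaws we would expect changes of roughly a few percent, perhaps ten. Long storage at −20°C is less gentle, but even if the harsher handling all fell in one group, it would probably only nudge the ratio.

Next we can ask whether the pool behaves like each donor's serum. Donors differ in antibody avidity and in anti-A IgG, which can compete with IgM for the trisaccharide. Control beads let us subtract binding to the carrier, but they can't correct for that competition. It could pull down individual readings, yet hiding the group difference would require about twice as much suppression in the higher group. Nothing given suggests an imbalance that large, and dilution to 1:50 reduces the crowding.

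Finally, fluorescence needn't be proportional to concentration, since there is background at the bottom and flattening at the top. We are reading within the standard curve, so interpolation deals with that, and the pool's unknown absolute concentration cancels when we take the ratio.

So we should see the higher group at about twice the anti-A IgM of the other, in pooled-serum units after control-bead subtraction. The raw fluorescence ratio may be somewhat below two, and individual donors will probably overlap, but this storage and thawing history should leave the group difference intact.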